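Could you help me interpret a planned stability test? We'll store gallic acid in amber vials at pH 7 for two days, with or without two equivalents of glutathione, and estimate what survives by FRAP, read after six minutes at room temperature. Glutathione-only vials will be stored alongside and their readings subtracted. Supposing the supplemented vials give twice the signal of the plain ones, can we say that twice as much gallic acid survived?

Most people would ask about glutathione's own colour yield, but your glutathione-only vials cover that. I am more concerned that one arm carries a second reactive substance into the measuring reaction. Subtracting a control assumes that each substance responds in company as it does alone. If the two interact while the colour develops, they make a signal that no single-component control contains.

Here, any glutathione left after storage enters the cuvette with the gallic acid, and in FRAP that pairing reads high. You could credit the additive with two days of protection for something that happens during the last six minutes.

A thiol that barely registers alone can roughly double gallic acid's signal at twofold molar excess, and some phenol-thiol pairs approach fivefold. Your supposed result could therefore arise with no protection at all. The thiol probably reacts with or regenerates the oxidised phenol, but this is unproven, and allowing one or two extra electrons per thiol tends to undercorrect.

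Remove the bias by adding mercury(II) acetate to each aliquot before the FRAP reagent, at about 2.5 moles per mole of thiol. Since some glutathione may oxidise in storage, try several doses and choose the plateau where the solution stays clear. Too little masks incompletely and too much causes turbidity, and both raise the reading. Mercury is highly toxic, so collect everything as hazardous waste. Confirm that the blank is unchanged and that a fresh masked mixture matches gallic acid alone within about 10%, then compare survival using the masked readings.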